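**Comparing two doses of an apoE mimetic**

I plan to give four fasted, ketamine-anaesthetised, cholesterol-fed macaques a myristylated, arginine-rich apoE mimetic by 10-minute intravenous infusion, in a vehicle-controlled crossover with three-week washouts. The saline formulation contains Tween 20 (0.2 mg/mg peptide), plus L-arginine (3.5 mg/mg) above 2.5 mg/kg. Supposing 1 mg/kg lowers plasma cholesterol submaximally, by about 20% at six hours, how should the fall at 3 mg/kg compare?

The readout is the cholesterol remaining per volume of plasma. The peptide lowers it by coating lipoproteins and promoting hepatic uptake, largely through heparan sulfate proteoglycans. With an inactive peptide, only drift from fasting, anaesthesia, sampling and dilution would remain, and that should also appear with vehicle.

Free arginine deserves a check because it enters only at the higher dose and could compete for those anionic binding sites. The 10.5 mg/kg supplied is about 60 µmol/kg, giving a rough ceiling of 1.3 mM in plasma and about 0.3 mM after extracellular distribution, before cellular uptake lowers it further. However, a single amino acid binds heparan sulfate far more weakly than a lipoprotein displaying many clustered arginines. Substantial competition would probably require tens of millimolar or more, especially against 150 mM background salt. This brief exposure is far too small to hide the response.

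Tween 20 could also shift the signal, since surfactants can disturb lipoprotein clearance. Yet 0.6 mg/kg gives at most roughly 13 µg/ml in plasma, against several milligrams of lipoprotein lipid per millilitre. Surfactant hyperlipidaemia typically takes hundreds of milligrams per kilogram, so this is also negligible.

The fall at 3 mg/kg should therefore be clearly larger, though probably less than threefold larger as uptake or the accessible lipoprotein pool becomes limiting. A rough expectation is 35–50% at six hours, relative to baseline and corrected for matched vehicle. The difference can reasonably be attributed to peptide dose.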